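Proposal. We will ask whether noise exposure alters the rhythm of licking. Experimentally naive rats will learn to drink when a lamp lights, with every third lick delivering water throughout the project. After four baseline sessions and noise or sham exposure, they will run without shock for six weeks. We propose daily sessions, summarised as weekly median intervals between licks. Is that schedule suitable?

Review. Hearing loss should not hide the cue, since the cue is a lamp. Weeks of shock-free licking, compared with an earlier baseline, do recall a known problem: behaviour learned through a consequence fades when that consequence is withdrawn. Rats trained to pause in silence start licking again, so daily tinnitus tests must keep their mild, capped shocks or even shams turn positive.

That requires something to have been withdrawn. These rats have no punishment history, and the water that maintains their behaviour continues unchanged. There is no trained suppression to lose.

I support the daily, shock-free schedule as proposed. Calculate each rat's weekly median, express it as a change from baseline, and compare groups with the rat as the replicate.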